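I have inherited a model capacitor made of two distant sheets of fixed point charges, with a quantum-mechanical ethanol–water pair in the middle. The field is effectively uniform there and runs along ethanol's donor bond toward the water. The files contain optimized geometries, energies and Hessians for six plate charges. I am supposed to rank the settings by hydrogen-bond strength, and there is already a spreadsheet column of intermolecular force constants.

Sorting that column would rank the wells by curvature, which need not follow their depth. Contact distances could also mislead me, since they can stall while binding grows.

I need the energy of separating the pair with the capacitor still charged. At each setting, I will optimize ethanol alone and water alone in the central region, with their dipoles aligned. Then I will rank by D = E_ethanol + E_water − E_pair, after removing any plate self-energy from all three totals. Larger D means stronger binding, with deformation and reorientation costs included. Monomers computed without the plates would make ordinary dipole stabilization look like hydrogen bonding.

The Hessians still help. After confirming that the conformer stays the same, I can identify ethanol's O–H stretch and compare its shift from zero field with that of lone ethanol. A growing red shift should qualitatively support rising D above roughly 0.5 V/Å. Near that value it may suggest a gain that isn't there. The evidence comes from simpler dimers, so I will plot shift against D and believe the energy wherever they part.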